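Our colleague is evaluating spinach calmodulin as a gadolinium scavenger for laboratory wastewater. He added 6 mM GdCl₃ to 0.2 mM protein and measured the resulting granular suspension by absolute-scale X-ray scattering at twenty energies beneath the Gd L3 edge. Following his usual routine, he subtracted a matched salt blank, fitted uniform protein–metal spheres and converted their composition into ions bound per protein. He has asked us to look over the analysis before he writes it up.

The fit needs repeating with a separate salt phase. Gadolinium far outnumbers calmodulin's four sites here, and the granules may have accumulated GdCl₃. His blank accounts only for the bulk solution, so his model assigns that extra metal to protein and could exaggerate binding roughly tenfold. Adding charge-balancing chloride to the complex would still count every ion as bound.

1. Decompose the data at each q using I = I_S + 2f′I_C + (f′² + f″²)I_R, where f′ and f″ are gadolinium's anomalous corrections. Confirm that I_R ≥ I_C²/I_S.

2. Make the essential change by filling spheres of lognormal radius with protein·Gdₓ, protein-free GdCl₃ and water, at volume fractions φ₁, φ₂ and 1 − φ₁ − φ₂.

3. Give the solutes their own mass densities dᵢ, and calculate nᵢ = φᵢdᵢN_A/Mᵢ from their formula masses, converting to Å⁻³. With Zᵢ electrons per formula, Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂) and n_Gd = xn₁ + n₂.

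4. Simultaneously fit I_S = Δρ²P, I_C = Δρ·n_Gd·P and I_R = n_Gd²P. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude. Vary x, N, both densities, both fractions, the mean radius and the distribution width.

5. Take x as the binding ratio. Dividing n_Gd by n₁ would put the salt back in.

6. Step through fixed values of x, refit everything else and plot chi-squared. The phases share a form factor and cannot be uniquely separated, so state how x responds to physically reasonable bounds.

7. Verify that x times the aggregated protein concentration does not exceed the 6 mM added. Then pellet, wash and redisperse the granules, measuring gadolinium by ICP-OES and protein by ultraviolet absorbance. Favor this ratio if the fit is indecisive.

A value slightly above four would be credible, since spare carboxylates can bind metal. The pellet check matters because scattering favors larger aggregates, and this model rests on a single peptide whose salt phase was never directly observed.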